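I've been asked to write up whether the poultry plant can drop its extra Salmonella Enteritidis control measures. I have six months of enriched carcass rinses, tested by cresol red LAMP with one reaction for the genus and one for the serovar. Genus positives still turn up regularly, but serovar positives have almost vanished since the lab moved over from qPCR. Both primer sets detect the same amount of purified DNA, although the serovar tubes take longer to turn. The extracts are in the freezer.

The slower primer set stopped finding positives just when the readout became a pH dye. That catches my attention, because a weak reaction in rinse extract could make product yet release too little acid to change colour. The genus reaction cannot vouch for different primers, and neither can purified DNA. I could end up recommending fewer controls because we have stopped seeing the organism.

First I'll pull the genus-positive, serovar-negative extracts and run the old qPCR. The trend has to be rebuilt from those answers.

To learn whether colour is usable in future, I'll spike target-free rinse in replicate at tenfold steps from 1 to 10,000 CFU per portion, enrich and extract. For both targets I'll compare colour, a gel of those reactions, and qPCR, opening tubes away from the setup bench. A ladder in an unchanged tube means the readout failed, whereas detection by qPCR alone suggests poorer amplification. Either would mean continuing to confirm that target's negatives.

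The decline may be real, but my recommendation waits for the retests.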